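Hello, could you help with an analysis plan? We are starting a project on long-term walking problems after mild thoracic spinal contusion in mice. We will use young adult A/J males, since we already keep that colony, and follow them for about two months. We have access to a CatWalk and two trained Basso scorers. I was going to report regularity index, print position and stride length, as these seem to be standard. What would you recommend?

CatWalk data begin as a record of where and when each paw touches the glass. The software turns contact order into regularity index, locations into print position, and overlapping contact times into support patterns. Every value reflects the strain's natural gait as well as any injury.

That natural gait is your main difficulty. A/J mice have regularity near 50%, unusual print positions and short strides without any cord damage. All three of your proposed outcomes could stay flat despite a lasting deficit, so here is my plan.

1. Above all, change your primary outcome to girdle support, when just the forepaws or just the hindpaws are down as a pair. Make four-paw support secondary. An already irregular walker can still carry its weight differently after injury. This choice is specific to A/J, so revisit it if you change strains.
2. Express each as a percentage by dividing time on that paw combination by total analyzed time and multiplying by 100.
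3. Keep the impact mild, around 35 kdyn at T10. You need plantar stepping, and this strain seldom regains it at about 60 kdyn.
4. Take a pilot set of sham and injured mice to your full endpoint. My ranking has a small evidence base, so verify it and downgrade anything on which the groups look alike.
5. Use the pilot estimates to enroll approximately 16 × (SD/difference)² mice per group, for 80% power at a two-sided 5% level. A difference of one SD would call for about 16 each.
6. Collect and average three or more unbroken crossings per mouse. Compare with A/J shams run alongside them, testing for change in either direction.
7. See whether the effect remains after accounting for speed, as slowing down raises multi-paw support.
8. Consult your Basso scorers. If they still see impairment when CatWalk does not, question the gait readout before claiming recovery.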